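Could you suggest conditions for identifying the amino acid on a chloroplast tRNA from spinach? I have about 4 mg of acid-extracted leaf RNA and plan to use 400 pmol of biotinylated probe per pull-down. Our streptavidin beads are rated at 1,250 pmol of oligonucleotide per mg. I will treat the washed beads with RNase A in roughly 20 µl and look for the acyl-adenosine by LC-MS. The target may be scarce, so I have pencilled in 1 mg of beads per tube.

Use 0.4 mg instead. The bead mass to start from is 1.25 × probe amount ÷ rated oligonucleotide capacity, here 1.25 × 400 ÷ 1,250. Once the probe is covered, further beads catch little extra tRNA, and in such a small digest a doubled pellet can cost over half the signal, possibly by hindering the enzyme.

Hybridize 250 µg of leaf RNA with the probe in 500 µl of 2× SSC, pH 4.8, for an hour at 50°C. Cool, capture, wash, and resuspend in 10 µl of buffer. Digest for ten minutes at room temperature with 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). Quench with 2.2 µl of 50% trichloroacetic acid, spin, and analyze a fixed aliquot with internal standard, summing both isomer peaks and correcting for supernatant volume.

If the peak is faint, go to 500 µg of RNA on the same pellet. The bead guideline has limited support, so try 0.2, 0.4, and 0.8 mg in triplicate from one extract and keep the lowest mass with near-maximal signal.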